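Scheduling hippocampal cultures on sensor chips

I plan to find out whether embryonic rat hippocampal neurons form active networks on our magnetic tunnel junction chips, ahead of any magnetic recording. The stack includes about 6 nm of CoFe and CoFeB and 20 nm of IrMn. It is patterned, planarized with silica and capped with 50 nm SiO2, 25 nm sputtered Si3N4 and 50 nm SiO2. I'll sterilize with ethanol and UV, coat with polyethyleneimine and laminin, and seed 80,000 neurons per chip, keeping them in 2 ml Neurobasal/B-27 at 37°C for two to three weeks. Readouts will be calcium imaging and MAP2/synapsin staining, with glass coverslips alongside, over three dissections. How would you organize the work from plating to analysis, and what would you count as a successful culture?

Hippocampal culture methods were developed on glass and rely on an inert surface that binds polycations. The chip presents silica, so polyethyleneimine and laminin should behave normally.

Unlike glass, it contains cobalt. A continuous 6 nm film holds roughly 5 µg of metal per square centimetre, giving a few tens of micromolar if fully dissolved in 2 ml. That could harm neurons, but patterning reduces the inventory, and the oxide/nitride/oxide cap should confine leakage to occasional defects. With medium changes, toxic exposure is unlikely. Glass is also transparent, whereas these chips are presumably opaque, so inspection needs reflected light and calcium imaging needs an upright microscope with a dipping objective.

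The plan should work. Coat the day before, rinse off free polyethyleneimine thoroughly, and plate chips and coverslips at equal density. Check attachment on days 1 and 3, replace a third to half of the medium twice weekly, image calcium around days 14 and 21, and fix after each culture's final recording. Compare cell density, active fraction, burst rate, synchrony and synapsin puncta within each dissection. Success means healthy MP2-positive dendrites bearing synapsin puncta, including over the sensors, and recurrent synchronous, tetrodotoxin-sensitive calcium events broadly comparable to glass in all three dissections.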